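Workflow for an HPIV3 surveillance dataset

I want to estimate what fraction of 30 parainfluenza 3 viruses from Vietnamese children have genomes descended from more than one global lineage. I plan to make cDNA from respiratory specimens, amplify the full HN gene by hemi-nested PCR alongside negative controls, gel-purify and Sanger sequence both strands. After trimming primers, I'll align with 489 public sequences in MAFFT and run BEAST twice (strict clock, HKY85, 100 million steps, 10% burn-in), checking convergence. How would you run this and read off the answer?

A genome descended from more than one lineage is a recombinant, since HPIV3 is unsegmented. Recognising one requires showing that different parts of the same genome have different ancestries. HN covers roughly 1.7–1.9 kb of a 15.5 kb genome, leaving nearly 90% unobserved. A virus with HN from one lineage and the remainder from another would look entirely ordinary. Recombination is uncommon in paramyxoviruses, so HN is usually adequate for lineage assignment, but relying on that rarity here would assume the very quantity being estimated.

The analysis has a related limitation. BEAST, as specified, fits one tree to all sites and gives each sequence one line of descent. Even a breakpoint within HN would appear only as an odd branch length or uncertain placement, and both runs could converge well. Finding the 30 viruses in several global clades would demonstrate co-circulation, without showing mixed ancestry in any genome.

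Screening within HN could recover a few events, but coinfection followed by template switching during hemi-nested PCR can also create apparent mosaics, which negative controls would not reveal. This should be infrequent, yet could rival the frequency of true recombinants.

The requested fraction therefore cannot be read from this workflow, which will yield HN lineage assignments and dates. Instead, sequence near-complete genomes from the specimens, align them in MAFFT with complete reference genomes, and screen with RDP or GARD. Confirm candidates through well-supported conflicting trees on either side of each breakpoint, inspect reads for mixed infection, and resequence the junctions from fresh cDNA. Report confirmed inter-lineage recombinants divided by genomes adequately sequenced, reserving BEAST for dating non-recombinant regions. The likeliest count is zero or very few, and zero of 30 would still allow a frequency of up to about 10% at 95% confidence.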